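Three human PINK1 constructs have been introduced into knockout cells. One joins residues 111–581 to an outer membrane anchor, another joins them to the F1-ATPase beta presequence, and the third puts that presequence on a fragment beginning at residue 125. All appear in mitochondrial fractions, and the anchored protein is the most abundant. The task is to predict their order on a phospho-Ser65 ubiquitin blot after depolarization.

The usual approach ranks constructs by mitochondrial abundance, but this assumes that every molecule present is switched on. A better ranking follows from the events that produce the band.

First, PINK1 is delivered to the TOM complex, where depolarization stalls its import. Engagement there appears to permit activation. The F1-ATPase beta, HSP60 and OTC presequences support this, whereas a direct anchor bypasses it. Import alone is insufficient, since PINK1's own residues 1–34 can bring in 111–581 without supporting activation.

Second, the predicted helix spanning 111–135 must pack against the C-terminal extension. Starting even slightly after Ile111 loses activation.

Third, the kinase phosphorylates itself at Ser228 and then phosphorylates ubiquitin.

It follows that only the presequence fusion starting at 111 should give a strong band. The anchored protein fails the first requirement, and the shorter fragment fails the second.

To test this, express all three at controlled levels beside wild type and kinase-inactive D384A. Include HSP60 fusions of the same fragments to separate route from truncation. Apply vehicle or 10 µM CCCP, initially for three hours. Verify depolarization through OPA1 cleavage and import through basal PINK1 cleavage.

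Quantify mitochondrial PINK1, phospho-Ser228 and phospho-ubiquitin individually, dividing each by a mitochondrial loading control and then by the depolarized wild-type ratio. With working controls, the pattern locates the failure. Anchoring should leave plentiful, uncleaved protein and no phospho-ubiquitin under either treatment. A substrate recognition defect spares accumulation and phospho-Ser228. Catalytic and helix interface defects tend to lower accumulation and remove both phosphorylation signals, with interface mutants losing more of the roughly 700 kDa PINK1–TOM complex on blue native PAGE.

The TOM explanation is inferred, and laboratories disagree about anchored fusions, some reporting Parkin recruitment. Check yours directly. If it phosphorylates ubiquitin, compare that signal with recruitment across a range of expression levels.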